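Add 5% glycerol for native mass spectrometry of bacterial membrane vesicles

In detergent-free native mass spectrometry of cell-derived vesicles, it is natural to remove all glycerol and borrow a strong supercharger from synthetic-liposome protocols. Yet plain glycerol helps. E. coli BL21 membrane vesicles yield markedly more detectable protein species with 5% (v/v) glycerol than without it at identical settings. With glycerol, in-source activation alone gives complexes of up to several hundred kilodaltons. Complexes up to roughly 200 kDa can then be isolated and identified by further fragmentation, but the largest may resist identification.

Make the final sample 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Nitrogen cavitation at about 750 psi for 20 minutes on ice works for making the vesicles. Spray from uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. On a Q Exactive UHMR, use −160 V desolvation, 300 °C and only 5 V in the collision cell for survey spectra. The spray can last over two hours, long enough for top-down acquisitions, though it is less certain that glycerol is responsible for this stability.

Why glycerol helps isn't established. It may supercharge mildly and weaken the bilayer in the gas phase, or it may simply limit aggregation in solution. Native membranes carry about 30–50 lipids per protein, against up to 1,000 in proteoliposomes, and might need gentler supercharging, but don't assume that this ratio tells you which agent to choose.

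The method works for abundant or easily ionized peripheral and normally soluble proteins, including the FAD-bound dihydrolipoyl dehydrogenase dimer. It also works for the BAM complex, which has an integral subunit and large exposed partners. Partial denaturation with 2% (v/v) ammonium hydroxide works for top-down sequencing of a BAM subcomplex. Deeply embedded OmpA goes undetected despite being more abundant than BAM, possibly because other proteins outcompete it for charge. A missing signal does not show that a protein is absent.

For synthetic proteoliposomes, 0.1% (v/v) 3-nitrobenzyl alcohol works, and you should not assume that glycerol can replace it. How glycerol performs at other concentrations, or with eukaryotic, organellar or very protein-rich membranes, isn't established.

Stronger agents are not ruled out for native vesicles. If an embedded target stays missing, split one preparation and spray it with 5% glycerol and with 0.1% 3-nitrobenzyl alcohol, using matched emitters and identical settings. Compare target signal, oligomer integrity and spray lifetime.

For E. coli vesicles, and as the starting point for similar native membranes, put 5% glycerol in the final sample.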